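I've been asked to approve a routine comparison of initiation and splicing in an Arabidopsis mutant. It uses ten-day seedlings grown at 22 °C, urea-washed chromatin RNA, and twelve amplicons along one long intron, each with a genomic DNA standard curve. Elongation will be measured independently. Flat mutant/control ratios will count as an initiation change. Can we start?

Unequal primer efficiency is the obvious concern, but the standard curves handle it.

What bothers me is getting one number from potentially two pools, where either can obscure the other. Whole-well biofilm staining does that, when a heavy surface ring hides growth on the bottom. My bottom film is nascent RNA, and my ring would be excised introns left on chromatin. If slowly degraded, their 3'-heavy signal could cancel the nascent slope, and I'd call faster splicing reduced initiation.

Evidence for such retention is indirect, but I can't assume that urea prevents it. I'll add matched total RNA and read its calibrated control profile first. A 5'-to-3' decline means degradation beats elongation, making a rising total RNA ratio a sign of slower splicing rather than faster. Then I'll fit both profiles with an excised-intron term and a retained fraction.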